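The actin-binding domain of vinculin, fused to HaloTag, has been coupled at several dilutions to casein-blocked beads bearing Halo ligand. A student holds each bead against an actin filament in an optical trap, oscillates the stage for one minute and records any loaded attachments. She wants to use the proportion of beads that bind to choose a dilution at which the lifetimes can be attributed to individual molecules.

The natural first move is to call every binder active and put that fraction f into λ = −ln(1 − f). But this mean occupancy then includes molecules that were never covalently attached. Protein adsorbed to casein probably comes off under load, giving one event, possibly shortened, and then silence.

If a fraction r of beads bind repeatedly and s bind once, the naive count is r + s. When s equals r, activity doubles. Yet at forty events per real bead, only one event in 41 is suspect, so the histogram looks normal.

Hence use f = r, requiring at least two loaded events, and report s separately. Measure the artifact, whose frequency is unknown, on identically treated beads given the vinculin fusion but no ligand. Wash more or demand more events if they pass.

Assuming undamaged molecules rebind at rate k, the chance of fewer than two events in time T is exp(−kT)(1 + kT). At two per minute, her search misses about 40%, while three minutes misses under 2%.

Choose the dilution giving f near 0.1, and keep lifetimes only from repeat binders with consistently single-step release.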